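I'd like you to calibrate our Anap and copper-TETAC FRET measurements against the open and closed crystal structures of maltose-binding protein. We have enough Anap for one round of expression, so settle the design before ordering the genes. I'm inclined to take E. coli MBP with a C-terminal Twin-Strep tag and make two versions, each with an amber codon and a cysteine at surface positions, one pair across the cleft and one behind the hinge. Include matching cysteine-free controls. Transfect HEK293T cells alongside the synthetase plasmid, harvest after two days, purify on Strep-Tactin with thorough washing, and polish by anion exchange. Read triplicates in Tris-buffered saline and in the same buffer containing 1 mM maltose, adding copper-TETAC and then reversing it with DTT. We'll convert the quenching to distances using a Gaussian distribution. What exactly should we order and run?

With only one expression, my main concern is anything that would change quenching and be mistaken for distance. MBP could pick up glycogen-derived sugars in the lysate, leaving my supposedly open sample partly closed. Do I have any evidence that the columns would remove them? Maltose leaves quickly, but that says little about a different, possibly polymeric ligand. Reasoning only makes this a risk. It has been found experimentally that wild-type MBP from HEK293T cells can stay closed through washing and ion exchange, and then ignore added maltose. Glycogen is a suspected cause, and the evidence is thin, but I would have no Anap for a second attempt.

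I'll therefore order four mature MBP genes, all with the pocket-weakening W340A mutation and the C-terminal Twin-Strep tag: 295TAG with 237C across the cleft, 322TAG with 309C behind the hinge, and both cysteine-free controls. The mutant's dissociation constant is a few hundred micromolar, so I'll use 10 mM maltose and otherwise run as proposed. Before calling the buffer sample open, I'll check in a short titration that quenching rises across the cleft, falls behind the hinge and levels off.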